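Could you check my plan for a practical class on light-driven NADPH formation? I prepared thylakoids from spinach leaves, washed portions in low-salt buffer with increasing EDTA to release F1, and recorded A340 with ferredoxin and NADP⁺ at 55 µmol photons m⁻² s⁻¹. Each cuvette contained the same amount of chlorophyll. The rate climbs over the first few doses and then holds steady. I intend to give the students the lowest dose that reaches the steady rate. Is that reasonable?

Your membranes come from spinach, whose antennae are chlorophyll-binding proteins embedded in the thylakoid. An EDTA plateau in dim light is deceptive with cyanobacteria, because their phycobilisomes wash off along with F1 and must be restored before rates are compared. Plants have no phycobilisomes, so you have nothing to add back, and comparing at equal chlorophyll is appropriate. Go ahead with the lowest dose that reliably reaches the plateau. Subtract a dark control, and confirm as usual that the rate is close to that of untreated thylakoids given a chemical uncoupler.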